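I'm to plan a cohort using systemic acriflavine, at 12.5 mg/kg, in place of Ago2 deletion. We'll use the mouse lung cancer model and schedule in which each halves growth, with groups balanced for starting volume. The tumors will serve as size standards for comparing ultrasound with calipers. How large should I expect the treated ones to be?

Unequal starting sizes would be the obvious worry, but balancing handles that. I do notice that we're swapping a local edit for general exposure, which lets host cells respond differently. Acriflavine can pass target controls yet halve leukocytes and work without adaptive immunity, while deletion triples them and depends on it. The reason is uncertain and labs disagree, so anyone making an immune claim should check counts and Rag2-deficient hosts.

To mislead me, though, that difference would have to enter my conclusion. I'm only comparing two measurements of each tumor's size, and it doesn't matter why the tumor is small. I'll expect about half the vehicle volume and run the cohort as planned.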